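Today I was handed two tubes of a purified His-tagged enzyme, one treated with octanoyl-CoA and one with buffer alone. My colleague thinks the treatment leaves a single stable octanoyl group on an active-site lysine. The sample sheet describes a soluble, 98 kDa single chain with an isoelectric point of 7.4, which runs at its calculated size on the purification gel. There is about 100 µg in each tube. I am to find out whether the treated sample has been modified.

Small acidic proteins bind SDS poorly, so their position on a gel can change in ways that mass does not predict. That is why I would try 12% SDS-PAGE for His-tagged E. coli GcvH, whose octanoylated form runs visibly below the apo form.

Does that reasoning reach my sample? This chain is 98 kDa, is close to neutral and already migrates where it should. It has none of that anomalous behavior, so the ordinary mass argument is the sensible one. An extra 126 Da is about 0.13% of the total, far less than a gel can resolve by size.

I will go straight to intact mass, as usual. I will desalt a portion of each tube, run both by LC-MS under identical settings and deconvolute the spectra. I am looking for a species 126 Da heavier in the treated sample that is absent from the control. If it appears, I will digest some of the remainder and locate the site by tandem MS, since intact mass cannot tell me which residue carries the group.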